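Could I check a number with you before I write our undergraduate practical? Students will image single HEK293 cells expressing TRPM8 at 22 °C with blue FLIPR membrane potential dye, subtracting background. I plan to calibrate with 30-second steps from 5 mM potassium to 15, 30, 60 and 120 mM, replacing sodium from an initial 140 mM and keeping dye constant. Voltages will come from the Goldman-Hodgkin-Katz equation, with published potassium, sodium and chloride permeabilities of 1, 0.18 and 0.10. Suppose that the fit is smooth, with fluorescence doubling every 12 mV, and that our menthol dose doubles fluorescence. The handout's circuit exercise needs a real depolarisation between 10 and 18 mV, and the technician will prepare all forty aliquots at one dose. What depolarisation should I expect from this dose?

Read directly, the calibration gives 12 mV. However, its voltages are calculated, and a smooth fit cannot show that their scale is right.

The dye provides an independent check. A singly charged anion partitioning across the membrane at 22 °C doubles its internal concentration every 25.4 × ln 2 = 17.6 mV. Residual background, saturable binding or incomplete equilibration would generally make a doubling require more voltage. Doubling every 12 mV is therefore suspiciously steep.

Assuming 30 mM internal chloride, the Goldman numerator starts at 5 + 0.18 × 140 + 0.10 × 30 = 33.2. At 120 mM potassium, sodium is 140 − 115 = 25 mM, giving 120 + 4.5 + 3 = 127.5. The calculated span is 25.4 × ln(127.5/33.2) = 34 mV, implying 34/12 = 2.8 doublings. An ideal dye needs about 2.8 × 17.6 = 49 mV to produce that change.

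Could the potassium steps brighten cells in another way? Swelling is possible, but should be modest within 30 seconds, and dye concentration is constant. Oversubtracted background could steepen the curve, although the error would have to be substantial. TRPM8 activity at 22 °C would add cation leak and shrink the true span, so it cannot readily explain the excess. More probably, the borrowed permeabilities understate these cells' potassium selectivity, compressing the voltage axis.

A perfectly potassium-selective membrane sets the other limit, with a span of 25.4 × ln(120/5) = 81 mV, or 81/2.8 = 29 mV per doubling. A real doubling should thus represent roughly 18 to 29 mV, provided menthol has no direct optical effect.

The best expectation is a little over 20 mV, probably too large for the handout. Confidence is fairly high that 12 mV is an underestimate, but only moderate in the replacement figure. The aliquots should use a lower dose giving about 1.5-fold fluorescence, which is log₂ 1.5 = 0.58 doublings, or between 0.58 × 18 ≈ 10 and 0.58 × 29 ≈ 17 mV. That dose should be checked by current clamp in a few cells before all forty are prepared.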